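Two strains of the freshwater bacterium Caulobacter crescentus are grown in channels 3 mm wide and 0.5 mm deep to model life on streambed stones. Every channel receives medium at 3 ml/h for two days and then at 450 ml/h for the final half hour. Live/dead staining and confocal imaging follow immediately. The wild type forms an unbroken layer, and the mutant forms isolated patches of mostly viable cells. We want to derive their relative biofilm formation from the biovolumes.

The standard estimate divides mutant biovolume by wild-type biovolume, and its weakness is that a microscope records cells whether or not they are attached. Write each signal as attached biomass A plus loose biomass L. The measured ratio is then

R = (A_mutant + L_mutant)/(A_wild + L_wild).

For a firmly attached wild type, L_wild is comparatively small, so R exceeds the true ratio by about L_mutant/A_wild. If half the mutant's signal is loose, R doubles. Averaging replicates cannot remove this term. It has to be washed out by faster flow, applied equally to all channels.

Whether L survives depends on wall shear stress, approximately 6μQ/(wh²), with viscosity μ, flow Q, width w and depth h. Loose cells can persist at millipascal stresses. Here, however, every channel ended at 450 ml/h, which gives about 1 Pa for half an hour, and the wild-type layer stayed whole.

L is therefore negligible, and R reduces to A_mutant/A_wild. No further treatment or correction is needed. Average the biovolumes by channel, take the ordinary ratio, and report it with the flow schedule and viability.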